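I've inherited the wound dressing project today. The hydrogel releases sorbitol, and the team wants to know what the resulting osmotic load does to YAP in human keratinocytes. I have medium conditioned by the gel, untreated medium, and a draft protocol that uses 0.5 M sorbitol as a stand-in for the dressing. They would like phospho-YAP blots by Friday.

A quick blot at 0.5 M could have me reporting that the dressing inhibits YAP when it might activate it. From 0.2 M upward, inhibitory phosphorylation rises. Near 0.1 M it drops, and target genes increase. Mouse colon repairing itself after dextran sulfate sodium only reaches about that milder level, and our gel might too.

So I need osmometer readings first. I'll subtract untreated from conditioned medium and use 1 mM sorbitol per mOsm/kg of difference. If that gives 100 mM, I need 222 µL of 1 M stock in medium per 2 mL well, with medium alone for controls. I'll collect lysates at 20 minutes, normalize phospho-S127 and phospho-S381 to total YAP, and measure CTGF and CYR61 RNA as well.

Will keratinocytes behave this way? The evidence comes from transformed lines, and other groups get mixed results. I'll check 0, 0.05, 0.1, 0.2 and 0.4 M at equal confluence and timing. If a dip appears, I'd expect it to vanish without OXSR1 and survive NLK knockdown.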